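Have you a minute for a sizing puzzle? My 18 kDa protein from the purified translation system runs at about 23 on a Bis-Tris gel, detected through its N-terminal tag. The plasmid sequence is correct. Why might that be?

Most likely the protein is fine and simply migrates anomalously. An apparent extra 5 kDa is common for small proteins that are acidic, proline-rich or disordered. Check that your 18 kDa includes the tag and linker, which can add 1 to 4 kDa, and remember that prestained markers shift between MES and MOPS buffers.

These are the possibilities, in the order I would consider them:

1. It runs slowly because of its composition. Run it in MES beside an unstained or Western-compatible standard, ideally with the same tagged protein made in E. coli. If the two comigrate, you can carry on.

2. Ribosomes are passing the stop codon. A correct plasmid does not exclude this, and an N-terminal tag detects extended products too. In a purified eukaryotic mix incubated for hours, missing or inactive eRF1 and eRF3 can let a mismatched tRNA decode the stop while yield still looks normal. This varies between systems, so calculate the mass to the next in-frame stop or the transcript's end. Roughly 45 extra residues would fit. If so, see whether fresh release factors bring the band down, then use tandem UAA stops and remove any extra magnesium. Check too that your system has the release factor for your stop codon, if it is bacterial.

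3. Translation starts upstream. Look for an in-frame start codon in the leader, and remove it if the predicted size fits.

4. The chain is still attached to tRNA. Bis-Tris gels preserve that linkage, although a whole tRNA usually adds 15 to 20 kDa, making this a poorer fit. Treat a sample with RNase A at 0.1 mg/mL for 15 minutes at 37 °C. If the band drops, check the release factors and that linearisation leaves the stop codon intact.

I would do the sequence arithmetic first, then run one gel with untreated, RNase-treated and no-template samples, all freshly reduced. The last lane matters because many purified systems contain His-tagged factors, which an anti-His antibody will detect.

If you see one sharp, template-dependent, RNase-resistant band and no plausible extension, go ahead with your experiment. Where exact identity matters, intact mass spectrometry will settle it.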